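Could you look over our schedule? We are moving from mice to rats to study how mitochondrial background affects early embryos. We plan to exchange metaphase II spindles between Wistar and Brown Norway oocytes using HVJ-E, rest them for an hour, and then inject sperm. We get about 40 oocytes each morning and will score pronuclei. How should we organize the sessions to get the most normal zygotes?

Pilot injecting the sperm before you exchange the spindles. In mice, the exchange can itself activate oocytes, even with HVJ-E, so your resting hour could let meiosis restart without sperm. Findings vary across labs, and the support comes from mice, so you need to test this in rats.

Take only as many oocytes as you can finish without stopping. Inject each recipient away from its spindle and place it straight into cytochalasin B, starting with the mouse conditions of 2.5 µM for 5–10 minutes. Remove its spindle. Dip half the donor karyoplast in HVJ-E for 40–60 seconds, slip it under the zona, maintain contact for 3–5 minutes, and rinse thoroughly once fused.

Split each morning's oocytes among this sequence, your original sequence, and injection alone, accumulating about 80 per sequence. Score the fraction of reconstructions with two pronuclei and a second polar body. Also stain some rested oocytes for tubulin and DNA just before injection, looking for anaphase. Include unmanipulated ones, because rat oocytes often activate spontaneously.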